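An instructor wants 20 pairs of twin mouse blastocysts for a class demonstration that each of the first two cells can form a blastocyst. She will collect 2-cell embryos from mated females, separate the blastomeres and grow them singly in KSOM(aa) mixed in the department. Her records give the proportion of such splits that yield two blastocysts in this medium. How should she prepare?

Question 1. Most people would keep the familiar medium and plan from the records. Is that reasonable here?

Yes. Home-made KSOM(aa) supports good blastocyst formation from split fertilized embryos, and her records describe the same material, procedure and endpoint that she will use.

Question 2. When would a rate from fertilized twins mislead her, and does that apply?

It would mislead her if she were splitting diploid parthenotes. Their separated blastomeres form blastocysts erratically in home-made KSOM(aa), for unknown reasons, even when fertilized twins and intact parthenotes flourish. She would then start with a commercial single-step human IVF medium and compare media on the split parthenotes. Her embryos come from mated females, however, so the problem does not arise. Fertilized twins do have fewer cells in KSOM(aa) than in the commercial media, but the class only needs to see blastocysts.

Question 3. How many embryos should she collect?

She should divide 20 by her recorded proportion of splits giving two blastocysts, add her normal allowance for handling, and carry on with the department's medium.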